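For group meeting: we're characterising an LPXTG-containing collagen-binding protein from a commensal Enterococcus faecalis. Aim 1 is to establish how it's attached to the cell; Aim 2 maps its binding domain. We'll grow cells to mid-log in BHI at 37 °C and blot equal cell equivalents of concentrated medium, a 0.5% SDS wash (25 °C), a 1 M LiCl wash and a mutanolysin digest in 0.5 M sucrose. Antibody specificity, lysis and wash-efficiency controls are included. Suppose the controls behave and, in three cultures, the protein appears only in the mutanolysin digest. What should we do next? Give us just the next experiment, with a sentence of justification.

Finding the protein only in the mutanolysin digest would tell us that it comes free when peptidoglycan is cut. That fits sortase anchoring, especially with an LPXTG motif, but we should consider how else it could reach that fraction before we call Aim 1 finished.

Leakage from damaged protoplasts could put it there, as could a cross-reacting band, but the sucrose limits breakage and our lysis and antibody controls address both. Ordinary electrostatic binding to the wall or teichoic acids should have yielded to 1 M LiCl, and an accessible membrane association should have yielded to SDS. Since the wash controls worked and three cultures agree, repeating those steps would teach us little.

What survives is tight noncovalent binding or physical trapping. Enterococcal peptidoglycan stays intact in 0.5% SDS at 25 °C, and a large protein or stable complex could remain caught within or beneath it until digestion opens the mesh. Our wash controls show that other proteins were extracted, which cannot guarantee that this one would be. We think covalent anchoring is considerably more likely, but attachment is the very thing this aim promises to establish, so moving straight to domain mapping would leave it resting on a sequence prediction.

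Boiling isolated walls in SDS would test the strength of the association, though it would leave the role of the motif open. Deleting sortase A would disturb many surface proteins at once. Changing only the motif is more specific, provided we also blot the protoplasts, because an unprocessed protein may stay in the membrane through its hydrophobic tail and otherwise seem to vanish.

Our next experiment is to repeat the fractionation, including protoplasts, on matched strains expressing either the wild-type protein or a version with its LPXTG motif scrambled. A shift from the wall digest into the medium, washes or protoplasts would show that attachment requires the sortase recognition signal, which trapping or noncovalent binding should not.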